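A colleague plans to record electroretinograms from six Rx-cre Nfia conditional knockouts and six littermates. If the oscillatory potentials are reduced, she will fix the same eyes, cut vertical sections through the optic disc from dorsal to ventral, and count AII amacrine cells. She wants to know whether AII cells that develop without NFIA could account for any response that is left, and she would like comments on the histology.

The plan needs an NFIA co-stain before any remaining cell is described as having developed without the gene. In this cross, the AII cells left in partly depleted retina still make NFIA, most likely because Cre missed them. An AII marker alone would let her mistake them for mutant cells.

She should also mark the nasal side at enucleation. Rx-cre clears NFIA from large nasal areas and leaves scattered positive cells elsewhere, and her section plane bypasses nasal retina. Because that pattern comes from a single colony, she should check it by flat-mounting one eye per mouse. Have her count cells positive for both NFIA and the AII marker per unit area in nasal, dorsal and ventral fields, each as a fraction of the same region in littermates.

If the dorsal and ventral fractions are higher, a separate nasal count is worth trying first, with fields chosen for NFIA loss and controls matched for position. For comparison with the recordings, which sum across the retina, she should use a whole-retina estimate. With those changes, the histology should go ahead.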